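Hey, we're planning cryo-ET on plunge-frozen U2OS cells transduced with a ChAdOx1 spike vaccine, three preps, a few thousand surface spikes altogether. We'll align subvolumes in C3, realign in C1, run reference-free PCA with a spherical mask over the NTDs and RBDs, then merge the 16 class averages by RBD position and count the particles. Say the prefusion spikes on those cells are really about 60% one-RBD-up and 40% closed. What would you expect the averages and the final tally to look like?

PCA responds to density differences inside the mask. Raising an RBD moves roughly 25 kDa of protein by a few nanometres, leaving a gap in the apex and adding a protrusion. With roughly 200 particles per class, that change should be visible at modest resolution.

The C3 alignment leaves the raised RBD in any of three equivalent positions, and C1 refinement may not bring them all into register. The individual subvolumes keep their asymmetry, however, and the mask covers all three sites. One-up classes may therefore appear rotated by 120 degrees, and merging them as one state preserves the count.

Noise, the missing wedge or neighbouring proteins could also drive the sorting. If every spike were closed, PCA would still return 16 classes, but they would show directional smearing or stray peripheral density over three occupied down positions. They would be unlikely to show repeatedly a raised lobe paired with a vacancy on the same protomer, especially with no open reference to imprint it. Such effects would have to dominate the RBD signal to overturn the result. With ordinary wedge compensation and varied spike orientations, some misassignment is more likely.

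The C3 average should show a prefusion trimer with weak raised density at all three sites. After classification, roughly nine or ten averages should show one raised RBD and six or seven a closed apex, if class sizes are similar, with a few looking ambiguous. The merged tally should be near 60% one-up and 40% closed, give or take roughly ten percentage points, with no convincing two-up or three-up class.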